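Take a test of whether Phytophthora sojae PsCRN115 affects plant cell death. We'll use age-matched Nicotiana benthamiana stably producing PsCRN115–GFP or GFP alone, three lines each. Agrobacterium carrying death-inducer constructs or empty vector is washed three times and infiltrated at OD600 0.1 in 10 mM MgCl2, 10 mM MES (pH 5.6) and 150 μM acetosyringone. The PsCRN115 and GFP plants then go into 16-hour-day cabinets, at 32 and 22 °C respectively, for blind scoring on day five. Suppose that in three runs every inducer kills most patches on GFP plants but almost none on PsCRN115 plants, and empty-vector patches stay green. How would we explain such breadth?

If I imagine concluding that PsCRN115 blocks a shared death pathway and later finding I was wrong, I have to ask what the controls missed. Green empty-vector patches show that infiltration is harmless, but they would also be green if no DNA were delivered. Dead patches on GFP plants show that the constructs work at 22 °C. Nothing shows that they work at 32 °C, where every PsCRN115 plant was kept.

That difference is large enough to explain the whole result. Agrobacterium T-DNA transfer works well in the low twenties, declines steeply in the high twenties and is largely lost by 32 °C, as the transfer apparatus and vir induction are heat sensitive. Acetosyringone won't rescue it, and the plants enter the cabinets before much transfer can occur. Every inducer depends on this step, so all would fail together, in every line and every run. Heat also weakens many immune-receptor death responses, which pushes in the same direction.

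I also wonder whether PsCRN115 could destabilise the inducer proteins. It would have to push every one of them below its killing threshold, which is a lot to ask. I do expect little inducer protein in those leaves, but because little was ever made, so a weak Western blot band would not demonstrate degradation.

I would therefore explain the breadth as failed transient expression at 32 °C, and I would expect GFP plants in that cabinet to stay green too. The result says nothing either way about suppression by PsCRN115. I would repeat it with both genotypes intermixed at 22 °C, check delivery with an intron-containing GUS reporter, and blot for the inducers before the tissue collapses. Only reduced death at the same temperature and with comparable inducer levels would support a broad suppressor.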